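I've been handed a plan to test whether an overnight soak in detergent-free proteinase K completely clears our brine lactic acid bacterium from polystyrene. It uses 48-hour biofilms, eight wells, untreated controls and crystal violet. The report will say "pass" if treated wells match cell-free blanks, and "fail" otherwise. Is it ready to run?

I pause at using a dye to measure something I've partly digested, since what survives may bind more per unit mass. Protease can indeed deepen the staining of such biofilms, perhaps by slackening a layer that DNA still holds down. That would spoil an estimate of percent removal.

But extra staining of a residue needs a residue, and any detectable residue already means failure here. A well at half the control value fails, and so does one at double. A cleared well has no layer left to darken. I'm not being asked how much remains, or what holds it there.

It's ready. I'll soak, wash, stain, compare with the blanks and report pass or fail.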